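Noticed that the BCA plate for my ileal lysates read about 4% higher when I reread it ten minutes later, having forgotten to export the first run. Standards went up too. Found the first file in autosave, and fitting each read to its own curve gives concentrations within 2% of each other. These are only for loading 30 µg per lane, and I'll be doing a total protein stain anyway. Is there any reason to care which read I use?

No, either read is fine. BCA colour keeps developing in standards and samples alike, so fitting each read to its own curve cancels the drift, and 2% is within pipetting error. Use the first read for all the samples and go ahead with loading.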